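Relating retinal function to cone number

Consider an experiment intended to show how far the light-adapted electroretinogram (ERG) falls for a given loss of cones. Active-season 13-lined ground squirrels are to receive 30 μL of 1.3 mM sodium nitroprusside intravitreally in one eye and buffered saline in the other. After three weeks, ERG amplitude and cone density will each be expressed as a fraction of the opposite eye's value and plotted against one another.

Both fractions have an unreliable denominator. At this dose, close to half of the saline-injected eyes also sustain retinal damage, by an undetermined route. An animal with severe loss on both sides can therefore plot as nearly normal.

Record ERGs and optical coherence tomograms before injection. Divide each eye's final amplitude by its own initial amplitude, and assess thinning at several registered sites. Obtain reference cone densities from separate animals randomized to vehicle alone. Then fit the relationship with fellow eyes included as outcomes, accounting for animal in the model.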